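A blank lane on an antibody blot seems to say that bacteria don't make the protein ComFC. Yet the customary boiling of samples can erase its band, possibly by clumping the protein, while the control protein looks normal.

Likewise, heating a raw plant digest to stop its enzymes can remove much of the signal from certain soluble sugars, probably because attached proteins precipitate. Identically heated controls reveal nothing. In both cases, a habitual temperature step subtracts one component unnoticed.

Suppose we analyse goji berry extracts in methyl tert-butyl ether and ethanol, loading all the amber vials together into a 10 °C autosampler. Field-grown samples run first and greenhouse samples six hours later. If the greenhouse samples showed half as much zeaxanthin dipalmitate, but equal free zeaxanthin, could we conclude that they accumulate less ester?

Notice that one group spends longer in the cold, which a mixture's components needn't tolerate equally. The tray corresponds to the heating, the ester to the vanishing band or sugar, and free zeaxanthin to the reassuring control protein. We could blame the greenhouse for a loss that happened in the queue.

Chilling rescues those plant sugars, but this very apolar ester loses roughly a tenth of its signal hourly at 10 °C, probably by crystallizing. That could explain the whole difference. So rerun freshly dissolved extracts at 20 °C, where the signal holds, and guard against oxidation by extracting with 0.1–0.2% butylated hydroxytoluene.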